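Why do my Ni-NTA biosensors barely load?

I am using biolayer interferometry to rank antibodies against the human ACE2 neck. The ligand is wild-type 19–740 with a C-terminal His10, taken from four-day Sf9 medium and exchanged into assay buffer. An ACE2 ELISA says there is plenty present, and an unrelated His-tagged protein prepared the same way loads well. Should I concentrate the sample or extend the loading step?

Neither is likely to help much, because most of your ACE2 probably has no usable tag. The enzyme removes residues from C termini, apparently including its own, throughout the infection. Your ELISA still detects the trimmed protein, but a nickel sensor needs the histidines just as a nickel column does.

Check by running duplicate Westerns of the medium. A bright anti-ACE2 band beside a dim anti-His band supports tag loss, whereas two dim bands would point to expression.

Then express a T371W version. The added bulk obstructs the catalytic pocket while leaving dimerization and binding elsewhere intact, which suits neck antibodies. Infect Sf9 at 2 million cells/mL with about 20 mL of P2 per liter and collect near 96 hours. Expect something like 10 mg/L if you purify it, although your linker may change the outcome.

Leave EDTA out. It protects the tag during culture, but production falls to 1 mg/L or below. Treating your existing medium cannot repair anything, and switching to 19–615 would discard the region you are studying.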